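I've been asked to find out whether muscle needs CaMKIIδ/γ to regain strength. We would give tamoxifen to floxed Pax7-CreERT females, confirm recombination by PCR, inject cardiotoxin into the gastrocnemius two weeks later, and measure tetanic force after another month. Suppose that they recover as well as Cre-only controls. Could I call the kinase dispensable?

That would mean treating a stopped supply as an absence, without measuring what is left. A system declared off often keeps some activity, and a sensitive response can make it look fully on. I think of yeast colonies that stain as darkly for a secreted protein without inducer as with it, probably because a trickle accumulates and saturates the stain.

My leftover would be kinase made before tamoxifen, which PCR can't see. It could support repair, pull the groups together, and have me dismiss a protein that was there when repair began.

So I couldn't. Preliminary evidence says that CaMKII can last at least three months in quiescent satellite cells, which makes extra waiting unreliable too. I'll propose a first injury and eight weeks of regeneration, so that division can dilute the protein. Then I'll blot myoblasts from a separate injured cohort against controls. Only if the kinase is gone will I reinjure the same muscle in the remaining mice and measure their recovery of force.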